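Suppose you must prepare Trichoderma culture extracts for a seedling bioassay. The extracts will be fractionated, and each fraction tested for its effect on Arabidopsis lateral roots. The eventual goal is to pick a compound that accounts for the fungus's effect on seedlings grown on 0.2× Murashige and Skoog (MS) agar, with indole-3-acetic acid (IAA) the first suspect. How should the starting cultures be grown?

**1. The usual source is potato dextrose broth (PDB) with tryptophan. Why can it send fractionation after the wrong compound?**

Some strains yield IAA and active extracts there, but no detectable IAA or clear auxin activity in liquid 0.2× MS, even when fed tryptophan. They nevertheless stimulate lateral roots on MS agar. You could purify something that the seedlings on your plates barely encounter.

**2. Which extracts should you make instead?**

Make four, from MS and PDB, each with and without 10 mM tryptophan. Extract 30 mL of filtrate at pH 3 with 15 mL of ethyl acetate in darkness, including an IAA-spiked MS control to verify recovery. Compare thin-layer chromatography spots for position, colour and tryptophan dependence, and check activity with DR5::GUS auxin reporter seedlings.

**3. Which extract deserves fractionation?**

Favour an active MS extract, especially one made without tryptophan, since feeding reveals only capacity. If only PDB is active, try a divided plate, because MS-negative strains can promote root growth through the air. In both cases, measure co-culture IAA by mass spectrometry before committing to it or discarding it as your target.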